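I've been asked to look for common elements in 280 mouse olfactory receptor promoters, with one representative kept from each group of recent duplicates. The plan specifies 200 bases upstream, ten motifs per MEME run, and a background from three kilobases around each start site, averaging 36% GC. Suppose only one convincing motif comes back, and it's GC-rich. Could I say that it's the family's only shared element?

My first thought is that copied promoters could inflate the winner, but the duplicates are already out.

I'm less comfortable that the definition of chance comes from DNA with the same lopsided makeup as my targets. When a null model already predicts many copies of a pattern, a modest real excess can't compete in an open-ended search.

So the GC-rich motif gets an easy contest, while AT-rich homeodomain sites can be present, conserved and still unreported. Calling it the only element would undercount the family's regulators. Masking the winner isn't enough under this background, either.

I'll run the same search against all mouse promoters, about 50% GC, which can bring those sites into view, and combine both lists. Composition gets controlled afterwards. Each candidate will face 10,000 dinucleotide-preserving shuffles, a binomial comparison with the next 200 bases upstream, and a rank-sum test of conservation, corrected for the number of motifs. I'll report the supported elements without claiming that there are no others.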